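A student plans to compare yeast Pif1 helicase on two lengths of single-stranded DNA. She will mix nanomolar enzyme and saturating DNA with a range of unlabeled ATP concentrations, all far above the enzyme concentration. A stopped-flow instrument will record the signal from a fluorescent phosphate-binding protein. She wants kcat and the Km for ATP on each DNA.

1. How does the fluorescence trace arise?

Each helicase molecule turns over repeatedly, releasing phosphate that binds the sensor and brightens it. Within the sensor's linear range, the steady slope is proportional to the rate of ATP hydrolysis. Phosphate standards convert that slope into concentration per second.

2. Would a trace with no separate slow phase call for trying different nucleotide analogs?

It would not. That precaution belongs to single turnovers in which steps are inferred from a labeled nucleotide's own fluorescence, because one analog can miss a phase that another displays. Her ATP carries no label, and she is measuring accumulated phosphate without counting or ordering steps. Labeled diphosphate affinities and an ATPγS comparison would not help answer her question.

3. How should she obtain the constants?

She should take initial steady-state slopes, subtract the enzyme-free background, and convert them to rates. She should then fit v = Vmax[ATP]/(Km + [ATP]), calculate kcat = Vmax/[E], and report both constants for each DNA from that ordinary fit.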